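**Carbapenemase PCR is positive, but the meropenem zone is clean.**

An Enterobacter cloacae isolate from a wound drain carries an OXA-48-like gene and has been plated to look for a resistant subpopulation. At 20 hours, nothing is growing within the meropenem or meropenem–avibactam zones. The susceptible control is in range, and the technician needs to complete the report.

**Possible cause:** Surviving cells may need another day to become visible.

**Action:** Hold the result as undetermined. Measure and photograph the zones, then return both test and control plates to 37 °C until hour 40. Compare closely with the photographs, since new colonies may be sparse. Report same-species inner colonies as positive, stating when they appeared. Report a persistently clear zone as screen-negative, which does not exclude heteroresistance.

**Checks:** Do not skip reincubation for fear of drug decay. A clear control zone argues against that explanation, whereas growth there requires a repeat. If colonies spare the combination zone, an avibactam-sensitive enzyme is probably involved.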